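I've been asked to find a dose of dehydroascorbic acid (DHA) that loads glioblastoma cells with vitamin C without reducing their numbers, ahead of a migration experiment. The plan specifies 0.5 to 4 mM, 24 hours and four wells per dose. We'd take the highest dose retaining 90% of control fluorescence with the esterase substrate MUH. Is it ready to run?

We would be inferring numbers from activity in treated cells. If treatment shifts each cell's output, a real decline can be cancelled out. Yeast pheromone, for instance, can raise reporter protein per cell whatever the promoter, concealing repression.

Here, busier esterases might conceal missing cells, and we'd later mistake a thinner culture for slower migration. That mechanism is untested, but in glioblastoma cells MUH can look normal at 4 mM DHA when sulforhodamine B (SRB) staining shows up to half the protein missing. Its good performance with ascorbate is no protection.

I'll amend the plan. After reading MUH, I'll wash the same wells, fix in cold 10% trichloroacetic acid for 30 minutes and stain with SRB. The chosen dose must reach 90% by SRB and by counts in parallel wells.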